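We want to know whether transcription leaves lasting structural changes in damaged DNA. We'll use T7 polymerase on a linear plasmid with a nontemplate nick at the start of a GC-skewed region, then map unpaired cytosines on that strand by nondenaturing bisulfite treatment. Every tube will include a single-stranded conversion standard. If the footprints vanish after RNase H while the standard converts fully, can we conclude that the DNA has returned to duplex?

Failed bisulfite chemistry would normally be the first concern, but a fully converted standard answers it.

What remains is that your probe reports whether bases are paired without identifying their partner. A strand released at one end can take up new partners, and may then look just as protected as if it had gone back to its old one.

You will be watching only the released strand, so its silence tells you little about the template opposite. The error would run towards apparent recovery, and you could dismiss the very change that you set out to find.

In R-loops beginning at a nontemplate nick, the flap often folds back on itself, probably using ordinary hairpin pairs. Its footprint can disappear after RNase H although a structure remains, with some 100–200 nucleotides of template left single-stranded. You therefore need evidence from that side before claiming reannealing.

Digest an aliquot with RNase H and S1 simultaneously, at an S1 dose that hardly affects nicked, untranscribed plasmid. Include single-enzyme and unnicked controls. Gaps should produce more cleavage than S1 alone, with a crisp fragment ending at the nick and a downstream smear. Because that digest can also catch short-lived gaps, test persistence by delaying S1 for various times and, if you can, use atomic force microscopy to look for forks that survive RNase H only on nicked DNA.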